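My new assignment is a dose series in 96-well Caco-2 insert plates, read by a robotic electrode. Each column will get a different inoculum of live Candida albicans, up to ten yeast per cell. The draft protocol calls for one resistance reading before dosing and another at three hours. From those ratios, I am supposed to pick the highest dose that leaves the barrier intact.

A three-hour endpoint sits in the middle of the roughly six hours during which live yeast drive resistance upward. My top dose could pass while its junctions were separating, and neither the robot nor extra replicates would fix that.

So I need a permeability measurement and a longer day. I will include 1 mg/mL Lucifer Yellow in the upper wells and follow receiver fluorescence (425 nm excitation, 540 nm emission) from dosing through hour eight. Each well's increase, expressed as a percentage of the increase without yeast, gives its relative flux. Anything reliably over 100 is leaking, though I shouldn't expect a clear signal until about hour seven.

That delay means I also need sister plates, one for ZO-1 staining at two hours and one for cell death, which would let dye through too. A column of Saccharomyces cerevisiae will be my harmless comparison.

I will pick the highest dose that keeps ZO-1 unbroken and shows no excess flux or cell death at eight hours.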